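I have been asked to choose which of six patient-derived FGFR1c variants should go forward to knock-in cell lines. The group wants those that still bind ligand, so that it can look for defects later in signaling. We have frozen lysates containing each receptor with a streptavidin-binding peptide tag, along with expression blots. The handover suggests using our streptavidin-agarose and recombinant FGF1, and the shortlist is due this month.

My shortlist will be wrong if nonbinders look like binders. FGF1 could cause exactly that, because the resin itself can hold it strongly. I'll begin with FGF2 instead, despite its greater positive charge. Every sample gets 5 µg, as does a matching portion of empty beads, and then I'll wash with 0.3% Nonidet P-40 buffer followed by PBS. Support for this swap is slim, so I need to see wild type well above empty beads in my own hands. Only then will I subtract that background, divide by captured receptor and pick candidates.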